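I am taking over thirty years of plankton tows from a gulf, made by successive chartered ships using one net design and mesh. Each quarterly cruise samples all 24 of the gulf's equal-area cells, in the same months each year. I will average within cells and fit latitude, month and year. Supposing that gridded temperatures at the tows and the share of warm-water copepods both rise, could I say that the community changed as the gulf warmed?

The obvious worry is changing gear, but the net and mesh are constant.

Decades of ship samples do bring to mind trends made by a changing mixture, as when extra females in a batch of fly larvae make slow-growing wing cells look rescued. That requires some members to gain weight in the sample at others' expense. It probably explains why plankton recorder locations in the North Atlantic Drift cool while their province warms, even with latitude and month accounted for.

But every cell of my gulf enters every cruise, and counts once. No colder or warmer corner can gain influence. For the survey months, my sampled grid and the regional grid are the same dataset. I will fit the planned model, report both slopes with intervals, and say that in those months the community shifted toward warm-water copepods as the gulf warmed.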